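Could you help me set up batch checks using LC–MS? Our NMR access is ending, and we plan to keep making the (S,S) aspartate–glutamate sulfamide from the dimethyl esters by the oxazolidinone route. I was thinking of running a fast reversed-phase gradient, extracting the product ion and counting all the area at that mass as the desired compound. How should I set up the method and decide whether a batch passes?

Establish diastereomer separation first. This route can give a mixture, and both diastereomers would count towards your product ion.

Make a reference with (R)-glutamate ester, spike it in and adjust the column or gradient until it separates. Integrate the peaks individually in unspiked crude, purified and deprotected samples, confirming resolution for both ester and acid. If only one diastereomer appears, keep your route.

If enantiopure esters give a mixture, first try this whole procedure, since no single change is established as the important one:

1. Reflux (S)-dimethyl aspartate hydrochloride (25.32 mmol) with sulfuryl chloride (84.40 mmol) in acetonitrile (13 mL), without base, for 24 hours. Isolate the crude sulfamoyl chloride.
2. Combine it (4.00 mmol) with (S)-dimethyl glutamate hydrochloride (4.39 mmol) in dichloromethane (30 mL). Add triethylamine (5.38 mmol) on ice, stir for 30 minutes at room temperature, wash and chromatograph.
3. Hydrolyse the ester (1.26 mmol) in THF (10 mL) with 1 M methanolic LiOH (10.0 mL) at room temperature. Acidify to pH 3, purify on C18 and crystallize as the tetrasodium salt.

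Measure again, and pass batches showing one diastereomer.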